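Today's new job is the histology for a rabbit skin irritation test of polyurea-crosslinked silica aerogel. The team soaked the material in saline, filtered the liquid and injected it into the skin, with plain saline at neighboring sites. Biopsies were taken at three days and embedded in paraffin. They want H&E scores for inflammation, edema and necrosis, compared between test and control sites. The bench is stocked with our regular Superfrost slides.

The material's name makes me pause over the slides. When a paraffin section contains a slice of this aerogel, that slice readily comes off Superfrost, silane or poly-L-lysine early in staining. It leaves a gap and may carry away attached cells. For an implant and its interface, I would order egg albumin-coated glass.

These rabbits, though, received only filtered liquid. The solid never entered the skin, so there is no aerogel in my blocks to come loose. I am cutting ordinary skin biopsies, and Superfrost is suitable for those.

I'll use the slides we have, cut at our normal thickness, dry the sections and run standard H&E. Test and saline sites will go through the same staining batch. After the normal check for folds and tears, I'll have the labels coded and score inflammation, edema and necrosis without knowing the treatment. Then I'll compare the sites within each rabbit. If the test sites look as quiet as the controls, I can report that as the finding for this extract.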